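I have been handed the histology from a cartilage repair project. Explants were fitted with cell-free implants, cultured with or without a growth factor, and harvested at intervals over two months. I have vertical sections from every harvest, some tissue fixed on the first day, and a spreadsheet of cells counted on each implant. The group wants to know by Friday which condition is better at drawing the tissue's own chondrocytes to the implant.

Two months is long enough for cartilage to shed its surface, apparently freeing cells that settle on implants. A protective factor could therefore lose on counts alone. I'll grade erosion blind in every counted section, from 0 (smooth) to 3 (surface gone), using first-day tissue as my baseline. Then I'll compare counts overall and at similar grades and times. Extra cells with extra erosion suggest release, while extra cells without it favor recruitment. Without overlapping grades, I can't separate them. Matching is unvalidated and labs disagree, so I'll check whether our counts follow erosion.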